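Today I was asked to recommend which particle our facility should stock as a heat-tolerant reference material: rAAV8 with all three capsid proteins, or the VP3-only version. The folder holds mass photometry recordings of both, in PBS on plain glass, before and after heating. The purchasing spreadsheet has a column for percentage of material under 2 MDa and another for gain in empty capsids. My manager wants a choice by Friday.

Most people would first pick whichever particle has fewer small species after heating. That could amount to picking the stickier one. Capsids that bind and unbind seem to create broad low-mass counts. Above roughly 60°C, those containing VP1/VP2 mostly stay down and lose this background, whereas VP3-only capsids keep producing it. Neither buffer nor unheated stock gives me a valid subtraction.

So I need signed histograms for all four conditions. From mirrored capsid windows I'll get U = unbinding/(binding + unbinding), with values near 0.5 meaning reversible contact and near zero meaning sticking. If the spreads from 0 to 2 MDa and from −2 to 0 MDa both follow U, that spreadsheet column cannot decide the purchase.

The mechanism is inferred, so I'll request sedimentation velocity at 230 and 260 nm to look for slower species. I'll also compare aliquots with and without nuclease for released DNA, and check aggregation through absorbance lost on a low-speed spin. The empty column needs an internal standard, since losing full capsids also raises it. Only confirmed damage will enter my ranking.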